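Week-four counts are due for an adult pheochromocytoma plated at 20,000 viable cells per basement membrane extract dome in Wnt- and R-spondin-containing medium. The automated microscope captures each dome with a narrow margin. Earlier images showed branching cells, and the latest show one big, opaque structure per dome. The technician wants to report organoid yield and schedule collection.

**Probable cause:** The branching network has contracted into a dense cluster. Organoids may be growing beyond the captured area, where they can appear from about day 14.

**Fix:** Tile the entire well at 4×. Count organoids by location and divide by 20,000, omitting dense clusters and plated aggregates. When feeding, pipette from a clear spot and examine what you remove. At collection, retain the medium and rinse the floor before dissolving the dome, and tube the cluster separately. Experience with this pattern is limited, so let the wider scans confirm it.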